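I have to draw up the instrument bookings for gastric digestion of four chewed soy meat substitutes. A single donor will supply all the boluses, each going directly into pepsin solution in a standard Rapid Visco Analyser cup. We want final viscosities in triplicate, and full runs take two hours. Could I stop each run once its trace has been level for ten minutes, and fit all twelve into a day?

Differences between chewers could add some variation, but with one donor I don't have them.

The shortcut assumes that a steady signal means a finished process, although each sample begins as a compact clump in watery fluid. A clump being ferried round a smooth vessel could give a steady signal too. It probably survives because there is no fixed edge for it to strike.

Cereal boluses get carried by the paddle in this very cup. I don't know that chewed soy holds together as well, but if it does, I could stop with the food still undispersed. The viscosity might be wrong in either direction, and three replicates could agree nicely because they shared the fault. Even after real breakup, hydration may bring a later rise.

My first booking must therefore be a pilot, in which I look for a lump on the paddle. Unless the soy disperses readily, I'll use the cereal arrangement: the standard paddle, plus three vertical plastic baffles, 1 × 1 × 50 mm, set 120° apart to leave a gap near 1 mm. I'll test for free rotation and attachment in warm acid, then log every second. Spikes should die away as fragments shrink, which I'll check by neutralising and wet-sieving that day. With baffles and speed fixed, I'll book four days of three full runs, in random order, and record when the spikes cease alongside each final viscosity.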